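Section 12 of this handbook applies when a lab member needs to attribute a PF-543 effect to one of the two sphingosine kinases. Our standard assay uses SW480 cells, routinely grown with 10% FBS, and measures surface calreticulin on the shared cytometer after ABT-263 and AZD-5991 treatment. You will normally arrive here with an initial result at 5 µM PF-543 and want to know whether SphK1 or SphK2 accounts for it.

1. Use delipidated serum from the first experiment. Ordinary FBS carries sphingosine-1-phosphate (S1P), which may compensate for inhibited SphK1 and make SphK2 appear necessary.
2. After 24 hours in complete medium, rinse away residual serum and treat in 5% delipidated FBS. Include matched ordinary FBS to reveal serum dependence.
3. Keep the stimulus submaximal in each medium, since delipidation may increase sensitivity. Begin delipidated cultures at 0.25 µM ABT-263 with 0.125 µM AZD-5991.
4. Apply graded PF-543 doses for 20–24 hours, with and without stimulus. Prioritize 100 nM, because 5 µM inhibits both isoforms.
5. Divide each combination signal by its own medium's stimulus-only signal, as baselines can differ.
6. Judge the isoform from the delipidated cultures. Nanomolar enhancement supports SphK1 inhibition sufficing there, whereas a continuing micromolar requirement with SphK1 demonstrably inhibited suggests SphK2 or another target.
7. Confirm genetically in delipidated serum, and check whether albumin-bound S1P at the ordinary medium's concentration cancels the enhancement. The masking idea has little direct evidence, and delipidation removes other lipids as well.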